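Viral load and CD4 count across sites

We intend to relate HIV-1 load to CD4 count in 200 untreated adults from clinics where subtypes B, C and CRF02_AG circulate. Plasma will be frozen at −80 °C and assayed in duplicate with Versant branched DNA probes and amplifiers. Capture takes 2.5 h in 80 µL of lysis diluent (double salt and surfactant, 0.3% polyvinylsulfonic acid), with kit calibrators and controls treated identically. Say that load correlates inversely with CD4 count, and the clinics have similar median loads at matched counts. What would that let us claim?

Branched DNA measures viral RNA by capturing it with many oligonucleotides and building a signal on dozens more, spread along the relatively conserved pol gene. Because no single binding site is essential, scattered sequence differences have little effect on the total signal. Calibrators run under the same conditions correct for general changes in capture efficiency.

Could the shorter capture and altered diluent make C or CRF02_AG read differently from B? That would require many probes to fail together on one subtype. Doubling the salt stabilizes imperfect duplexes, which tends to increase mismatch tolerance, and a few mismatches usually affect duplex stability more than the rate of capture. Any remaining bias should be small beside the roughly thousandfold or greater range of loads among untreated adults. To create falsely similar medians, it would also have to cancel a real difference between clinics quite closely. It is therefore unlikely to change either finding.

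You could claim that higher plasma HIV-1 load is associated with lower CD4 count in these untreated adults, and that load at a given count is similar across the clinics sampled. Report the correlation and the slope of log10 load against CD4 count, along with CD4-adjusted differences between clinics and their confidence intervals, which show how large a difference you can exclude. As the study is cross-sectional, these claims describe load and immune status at sampling, and they do not measure the rate of CD4 decline.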